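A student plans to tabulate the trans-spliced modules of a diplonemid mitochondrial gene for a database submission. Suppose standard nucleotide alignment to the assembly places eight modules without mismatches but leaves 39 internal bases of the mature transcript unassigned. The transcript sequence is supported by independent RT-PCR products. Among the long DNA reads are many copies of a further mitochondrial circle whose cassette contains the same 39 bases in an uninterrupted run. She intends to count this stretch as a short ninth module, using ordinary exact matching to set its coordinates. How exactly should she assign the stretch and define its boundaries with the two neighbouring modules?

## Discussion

An unassigned stretch in a diplonemid mitochondrial transcript could reflect RNA editing, since these organisms append uridines at some module junctions and can carry clustered base substitutions. Either process can defeat ordinary alignment. Here, however, all 39 bases occur consecutively in mitochondrial DNA, so editing is not needed to explain them. A nearly pure uridine tract would make the match less informative, but nothing given suggests one.

Reverse transcription and PCR can introduce template switches, although independent products with the same sequence make that unlikely. Long reads introduce errors, but these would hardly create the same exact match in many copies. A chance match of that length is negligible for ordinary sequence, and its position within a cassette on a mitochondrial circle argues against a nuclear insertion. Its absence from the assembly is also unsurprising, because the circles share extensive constant regions that assemblers can collapse. Finally, 39 bases is a plausible size for a small module.

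She can therefore go ahead with high confidence and assign the stretch to that circle by exact matching. She should record its coordinates and strand on the consensus of the long reads, include that sequence in the submission, and number all nine modules in transcript order. If the upstream module ends at transcript position n, the new module occupies n plus 1 through n plus 39, and the downstream module starts at n plus 40. The rest of the cassette is flanking sequence. Should a junction base match both adjoining cassettes, she can apply one consistent convention, such as assigning it upstream, and note the ambiguity. The stretch belongs in the table as an ordinary ninth module.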